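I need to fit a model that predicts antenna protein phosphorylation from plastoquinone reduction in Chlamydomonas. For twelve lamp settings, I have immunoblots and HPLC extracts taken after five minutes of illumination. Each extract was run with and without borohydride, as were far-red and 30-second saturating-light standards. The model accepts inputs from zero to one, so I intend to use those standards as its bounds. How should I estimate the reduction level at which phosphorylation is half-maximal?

A quick fit could pile distinct samples at an input of one, distorting both the slope and the midpoint. Your upper standard reduces only around half of all plastoquinone, whereas five minutes of moderate light can reach around two-thirds. Even a standard confirmed with DBMIB can be exceeded, probably because stored plastoquinone gradually exchanges with the active pool.

Fix the predictor before fitting:

1. Compute F as plastoquinol signal without borohydride divided by signal with it. This reduced fraction of total plastoquinone naturally lies between zero and one.
2. Fit phosphorylation against F, and report the midpoint in those units, with both standards and the lighting details. It applies to five-minute exposures.
3. If you also want a normalized midpoint, use 100 × (F − F_ox)/(F_red − F_ox), taking F_ox from far-red and F_red from saturating light. Propagate their errors and allow values above 100%.

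Neither midpoint is a literal thylakoid redox threshold. Exchange remains an inference, so follow any overshoot with a time series that includes total plastoquinone per cell before modeling a mechanism.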